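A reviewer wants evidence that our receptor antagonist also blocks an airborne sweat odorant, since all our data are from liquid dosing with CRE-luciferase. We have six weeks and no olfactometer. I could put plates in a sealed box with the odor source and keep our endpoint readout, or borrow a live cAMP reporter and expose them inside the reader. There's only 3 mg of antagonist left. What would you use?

I'd use the sealed box and keep CRE-luciferase. The reviewer is asking about delivery, and changing only that keeps the result comparable with your existing data.

Spend two weeks establishing exposure without antagonist. Put cells in 50 µL of serum-free, CO2-independent medium in airtight glass containers, with water for humidity and a dish holding about 1 mL of odorant. Try tenfold dilutions from 0.0001 to 1%, one per container, for your usual induction time at 37°C. Choose one giving 50 to 80% of maximum, since excess agonist can hide competitive block. If the odorant is an acid, check the medium's pH.

Then add antagonist 15 minutes before exposure, using six concentrations in triplicate on three days. Keep vehicle wells on the same plate, or in a matched box if the antagonist is volatile. Include a clean-air box, receptor-free cells and forskolin with and without antagonist to exclude toxicity or reporter inhibition.

Your 3 mg should be plenty. At a molecular weight of 300, it covers about 2,000 such wells at 100 µM. Freeze small DMSO aliquots.

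Borrow the live reporter now as a fallback, and switch if you lack a reproducible vapor response after two weeks. Its short exposure is better for unstable or toxic odorants. Either way, describe the result as dissolved antagonist blocking vapor-delivered odorant.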